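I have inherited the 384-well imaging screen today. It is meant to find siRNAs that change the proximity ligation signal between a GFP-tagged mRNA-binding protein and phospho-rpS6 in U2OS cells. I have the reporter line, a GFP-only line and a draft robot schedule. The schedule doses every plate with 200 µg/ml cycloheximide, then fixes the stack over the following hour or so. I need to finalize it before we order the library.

The waiting time bothers me most. The schedule assumes that stopping elongation also keeps our protein in place, but a partner that needs active translation can leave a stalled ribosome. An hour at that dose can remove much of the signal and bring on eIF2α phosphorylation, which marks initiation arrest. Late plates could then look different merely because they waited. Switching to emetine is no safe fix, since it can do the same despite being irreversible.

I will settle this with a pilot.

First, I will dose plates individually with 100 µg/ml cycloheximide, hold them for 15 minutes at 37 °C and fix straight away. Vehicle wells will be my reference, and GFP-only wells will supply the background.

Second, I will give separate wells puromycin or the original 200 µg/ml for a full hour. If the association requires translation, both should have far fewer dots, which would make them useful disruption controls.

Third, I need matching lysates blotted for phosphorylated and total eIF2α. I will also probe the reporter, phospho-rpS6 and total rpS6, so that I do not mistake altered epitope levels for altered association.

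Fourth, I will convert dots per cell into retained signal using (treated − GFP-only)/(vehicle − GFP-only). The short treatment goes into the schedule only if that comes out around one with no rise in eIF2α phosphorylation. If it fails, I will go shorter or lower. Fixing without any drug is also an option and would simplify the robot's job.

Finally, I will run sucrose gradients. The reporter should travel with polysomes after mild cycloheximide and move out of those fractions after puromycin.

I should remember how narrow the basis is. It covers one protein in another cell line, does not separate dose from duration, and does not establish that eIF2α phosphorylation drives the loss. My pilot has to decide for our reporter.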